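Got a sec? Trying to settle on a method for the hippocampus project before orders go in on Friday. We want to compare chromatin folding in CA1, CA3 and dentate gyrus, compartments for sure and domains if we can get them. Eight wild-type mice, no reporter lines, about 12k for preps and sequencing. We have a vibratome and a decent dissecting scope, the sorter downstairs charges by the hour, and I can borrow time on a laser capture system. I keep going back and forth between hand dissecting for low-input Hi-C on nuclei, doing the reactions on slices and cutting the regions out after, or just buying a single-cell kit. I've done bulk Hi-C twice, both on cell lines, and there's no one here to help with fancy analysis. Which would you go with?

I'd hand dissect and do low-input in situ Hi-C on nuclei. It's closest to what you know, and should deliver compartments and domains within budget.

1. Use two mice for practice and a pilot, then six as three pools of two, matched for age and sex. That gives nine libraries, with three replicates per region.

2. Cut 300 to 400 µm slices in ice-cold buffer. Separate dentate gyrus along the hippocampal fissure and discard the CA2 border. Save a little tissue for qPCR of Wfs1 (CA1), Grik4 (CA3) and Prox1 (dentate).

3. Dounce gently, fix in 1 to 2% formaldehyde for 10 minutes, and aim for 50,000 to 100,000 nuclei per library. Order a kit rated for that input, with at least 12 reactions, and process all three regions from each pool together.

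4. Sequence a few million pairs first, checking complexity and looking for under about 30% trans contacts. Then aim for 150 to 200 million pairs each. Allow roughly 4k for preps and 5k for sequencing, keeping the rest for repeats, and get quotes before Friday.

5. Run nf-core/hic, then cooltools for compartments at 100 kb per replicate and insulation at 25 to 50 kb on merged replicates.

The main limitation is that glial content differs among regions and can mimic folding differences. Stain pilot nuclei for NeuN. If the neuronal fractions differ much, or your claim must be about neurons specifically, pay for NeuN sorting, which needs no reporter line. Add the antibody to Friday's order either way.

Doing the reactions on slices followed by laser capture is better for regions too small to dissect, such as CA2, but you'd spend mice developing the method. That route calls for fixed, free-floating sections of about 10 µm, because MboI can digest thicker ones poorly. The exact limit in hippocampus is uncertain, so you'd need to check digestion on a gel first. Single-cell Hi-C is better for subtypes within a region, but the cost and sparse data make it a poor fit without analysis help.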